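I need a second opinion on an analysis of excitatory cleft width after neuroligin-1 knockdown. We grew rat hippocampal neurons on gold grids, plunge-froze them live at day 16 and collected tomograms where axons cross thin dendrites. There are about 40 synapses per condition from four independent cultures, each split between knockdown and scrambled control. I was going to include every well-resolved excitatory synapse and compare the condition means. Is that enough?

Yes, that design is sound. Averaging all contacts becomes risky when terminals have been isolated by homogenization. Some then keep just a torn patch of postsynaptic membrane, and their clefts can be about 30% too wide, so the mean shifts with their share of the sample. Your neurons were frozen whole where they grew. Each postsynaptic membrane still belongs to a cell, and you have no isolated classes to separate.

Go ahead with the ordinary comparison. Hide the condition labels, orient each cleft edge-on, and measure perpendicular to the membranes at evenly spaced points along the postsynaptic density. Average those readings to give one width per synapse. Keep the same landmarks throughout and name them in your methods, since bilayer centers lie about 4–5 nm farther apart than the facing surfaces.

Next, calculate knockdown minus control for each culture. Report the mean of those four differences with a confidence interval, and plot the individual synapses to show their spread. The cultures are your independent replicates.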